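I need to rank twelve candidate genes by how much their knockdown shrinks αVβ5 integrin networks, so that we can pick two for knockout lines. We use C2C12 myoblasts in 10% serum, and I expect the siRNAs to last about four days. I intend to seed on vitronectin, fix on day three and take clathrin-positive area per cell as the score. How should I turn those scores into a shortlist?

Change the assay before you rank anything, because your control cells need networks to lose. On vitronectin, expect small plaques around day four and networks by roughly day ten. They may come sooner, but your knockdown could wear off first. Thin fibrillar collagen I gives networks within three days, even without extra β5. Those timings are not a matched comparison, but collagen is the best bet for your window.

The score also needs replacing. Clathrin occupies only about a fifth of a network, so a gene that affects clathrin recruitment could top your list while leaving network size unchanged.

Seed on collagen in 10% serum and fix at 72 hours. Draw boundaries around interconnected structures that contain αV and stonin1 and lack vinculin, using shape to exclude plaques and retraction fibers. Include non-targeting siRNA as the baseline and β5 knockdown as a negative control. Record the clathrin-positive fraction within those boundaries as a second result.

Shortlist the two genes whose knockdown most reduces outlined network area per cell relative to baseline.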